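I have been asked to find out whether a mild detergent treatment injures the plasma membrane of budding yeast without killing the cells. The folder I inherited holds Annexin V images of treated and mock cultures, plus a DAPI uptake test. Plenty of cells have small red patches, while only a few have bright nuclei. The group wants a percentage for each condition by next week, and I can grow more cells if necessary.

What would a patch mean in a healthy cell? Yeast expose phosphatidylserine at bud scars, and about half of a growing population has a scar, so counting every patch could give a background of tens of percent. Subtracting the mock value won't rescue me, since treatment may shift the share of mothers or wound cells that already stain. The old images lack a scar marker, so I need new ones.

1. I will grow treated and mock cultures, starting with three hours in rich medium with or without 0.02% SDS.
2. I will digest the walls in buffered 1.2 M sorbitol with about 50 µg/ml Zymolyase 100T for 60–90 minutes at room temperature, adjusting the time so the probe gets in and scars stay visible.
3. I will stain with red Annexin V for 20 minutes, follow with Calcofluor white, and image both channels through each cell.
4. I will drop patches on chitin rings and keep those on chitin spots. This decision matters most. Rings are scars, but wounds gather chitin too, so masking all Calcofluor signal would erase real damage.
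5. For each culture I will calculate 100 × (cells with at least one patch outside scars) / (all cells scored), tallying lysed or uniformly stained cells separately.

The evidence for scar staining is thin, so I must check that mock patches mostly sit on rings and added patches on spots.

The sparse DAPI signal doesn't reassure me, because calcium-dependent repair seems to shut most wounds before much dye enters. I will give undigested cells 15 minutes in DAPI medium with nothing added, detergent, 20 mM EGTA, or both. High uptake only with both would support rapid resealing, and local cortical Pkc1-GFP recruitment would strengthen the case for wounds. EGTA may sensitize cells, so that percentage is no exact wounding rate.

I will report the fraction exposing phosphatidylserine outside scars, without claiming it covers every cell ever damaged.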